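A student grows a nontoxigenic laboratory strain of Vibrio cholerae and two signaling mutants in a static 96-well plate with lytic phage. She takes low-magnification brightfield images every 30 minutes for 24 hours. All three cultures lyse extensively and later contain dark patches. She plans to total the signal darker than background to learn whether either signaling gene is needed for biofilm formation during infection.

**Question 1. Why could her totals mislead her, and which control would reveal it?**

Following lysis, cells short of matrix can form large aggregates that are absent from wild type. These might make up most of a mutant's total, leading her to dismiss a gene that is actually required. Her most important addition is a strain unable to synthesize matrix polysaccharide, such as a vpsL deletion, grown alongside the others with and without phage for all 24 hours. Whatever it forms with phage shows her what should not count. Uninfected wells may never contain these structures, and her signaling mutants cannot serve as the standard because their matrix production is the unknown.

**Question 2. How should she get from images to biomass?**

She should invert each frame, normalize its local contrast, smooth it with a Gaussian blur, apply a single fixed threshold, and median-filter the resulting mask. Next, she should plot the areas of connected components from infected vpsL and wild-type wells across time. She then picks a maximum area that discards the aggregates but keeps mature wild-type colonies, deriving it from her own images and applying it to every well. Biomass is the summed inverted intensity inside the surviving mask. The discarded aggregates are a real phenotype and get their own column.

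**Question 3. What must she check before believing the result?**

In wells withheld from tuning, infected vpsL cultures should score close to zero, while fused wild-type colonies and tiny mutant colonies remain. Her conclusion should also survive modest shifts in the cutoff. She then needs a matrix stain or gene reporter to confirm the strain order, since removing mutant objects lowers mutant scores by design.

The rule has support from only one phage in this species, so her control determines whether she needs it. If biofilms become confluent or match the aggregates in size, she should measure labeled matrix instead.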